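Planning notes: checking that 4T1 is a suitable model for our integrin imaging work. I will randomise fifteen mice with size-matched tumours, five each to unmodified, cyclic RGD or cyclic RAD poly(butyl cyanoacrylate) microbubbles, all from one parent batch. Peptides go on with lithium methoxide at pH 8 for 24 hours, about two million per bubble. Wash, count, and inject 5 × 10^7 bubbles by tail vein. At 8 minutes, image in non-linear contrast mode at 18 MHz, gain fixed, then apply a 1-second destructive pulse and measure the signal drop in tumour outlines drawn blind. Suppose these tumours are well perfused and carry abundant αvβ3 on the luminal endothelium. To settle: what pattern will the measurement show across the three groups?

If this gave me a wrong answer despite well-behaved controls, where would I look? Counting equalises the injected number but cannot reveal whether a day of coupling has altered the shells' echo or their clearance. That could shift both peptide groups relative to unmodified bubbles. However, RAD bubbles share the parent batch, chemistry and loading, and their peptide differs from RGD by one methyl group. To fake targeting, that methyl would have to change brightness or delivery substantially, which is implausible. Shell damage would have to be severe to hide real binding, and I would not expect that of bubbles that survive pH 8 and washing intact.

The other thing I cannot see directly is whether the destroyed bubbles were attached, since the pulse also breaks circulating ones. By eight minutes, though, the liver and spleen should have removed much of the free population. The remainder contributes similar background in the RGD and RAD groups, and in a well-perfused tumour it refills the plane within seconds, so it largely cancels if I read the post-pulse level after refilling. Bound bubbles accumulate far more slowly.

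I therefore expect a clearly larger signal drop with RGD, and small, broadly similar drops with RAD and unmodified bubbles. The bubbles stay inside vessels, where the abundant luminal αvβ3 can capture them, while the controls show only nonspecific retention and residual circulation. The excess of RGD over RAD is the best measure of specific binding and would support using 4T1 for this work.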